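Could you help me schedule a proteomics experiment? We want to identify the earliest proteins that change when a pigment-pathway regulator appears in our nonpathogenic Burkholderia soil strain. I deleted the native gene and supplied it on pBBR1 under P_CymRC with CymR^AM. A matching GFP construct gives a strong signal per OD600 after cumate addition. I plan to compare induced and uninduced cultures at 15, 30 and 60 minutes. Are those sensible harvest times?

The AM in your repressor's name matters more than the timing. It denotes S110G and A171V, which increase expression without cumate and narrow the adjustable range on pBBR1. Your regulator could be acting before time zero, hiding the early changes you want.

First, restore Ser110 and Ala171 together within the existing cassette. Preserve P_CymRC and the optimized codons, because this combination should leak less than even the canonical circuit.

Second, verify that against both parents on your backbone, since the ranking has limited support across hosts. Titrate GFP to saturation with a solvent control, dividing blank-corrected fluorescence by blank-corrected OD600. Confirm that your strain does not consume cumate.

Third, blot for the uninduced regulator. Also test an enzyme reporter that your strain lacks against an enzyme-free control. If meaningful activity remains, move to a single chromosomal copy and reassess.

Fourth, add empty-circuit and circuit-free strains to the proteomics, both with and without inducer. CymR alone can alter the Burkholderia proteome, and cumate largely undoes this, which could mimic a response to your regulator.

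Then pilot your three harvest times.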